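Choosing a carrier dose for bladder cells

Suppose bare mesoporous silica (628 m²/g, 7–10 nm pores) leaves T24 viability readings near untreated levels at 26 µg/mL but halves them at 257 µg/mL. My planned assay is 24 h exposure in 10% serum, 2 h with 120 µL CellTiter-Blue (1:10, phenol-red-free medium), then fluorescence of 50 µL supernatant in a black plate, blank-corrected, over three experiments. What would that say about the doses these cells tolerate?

Let's follow the dye first, because we're putting it near a lot of surface. If we dose roughly 100 µL per well, the high dose supplies 26 µg of silica, or about 160 cm². We then add a few nanomoles of resazurin, so there is room to adsorb it all and make healthy cells look dead. But to halve the signal, the silica must actually hold about half the dye. At medium pH, resazurin and resorufin are mostly anionic, and bare silica is negatively charged and hydrophilic. It has also spent a day collecting serum protein, and the medium change removes some of it. Binding should be far too weak, and the pores themselves hold only hundredths of a microlitre out of our 120 µL.

Could the silica instead starve the cells by stripping the serum? Even if it bound its own weight in protein, we'd lose about 0.26 mg/mL from roughly 4 mg/mL. It could take up particular growth factors preferentially, but that is unlikely to halve the signal within 24 hours.

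Next we have the plate reading, where particles could scatter light. Silica barely absorbs at these wavelengths, and transferring 50 µL of supernatant leaves most settled and cell-bound material behind. What we carry over shouldn't come close to a twofold effect. Meanwhile, silica settling onto cells, contacting membranes and being taken up gives us a credible route to real harm.

So we can take the readings at face value. T24 cells tolerate 26 µg/mL for 24 hours in 10% serum by this measure, while 257 µg/mL cuts viable metabolic activity by about half, through some mixture of cell loss, slower growth and lower metabolism. We'd choose about 26 µg/mL as the carrier dose, keep the dosing volume per well area the same, and test intermediate concentrations if we need more.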